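A natural transfer RNA carries chemical modifications that a laboratory transcript lacks. According to my reading, these probably explain why, in cell-free translation, it can steal a codon from the transcript meant to read it, even when it pairs less well.

Two potassium channel subunits show a similar imbalance. Inject frog oocytes with equal RNA for β2 and β3a, and the currents look like β2's, though β3a performs well alone. The reason is unknown. What I take from both is that matched doses can hide badly mismatched competitors.

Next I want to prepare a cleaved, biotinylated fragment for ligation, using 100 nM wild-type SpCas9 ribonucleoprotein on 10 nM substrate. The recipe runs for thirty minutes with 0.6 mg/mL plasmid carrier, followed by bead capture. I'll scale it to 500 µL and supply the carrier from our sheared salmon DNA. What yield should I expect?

My substitution assumes that two claimants on a limited resource are equally demanding. If the newcomer demands more, the rarer claimant goes short. Cas9 stands where the codon or channel stood, and my substrate is the likely loser, probably through enzyme trapping. I might blame the beads for the missing fragment.

Neither parallel ranks my carriers, but sheared genomic DNA is known to inhibit far more than plasmid at this mass. I should expect a quick rise to only about 20% cleavage. Before scaling up, I'll test each carrier at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, follow both speed and plateau, and pick a condition that cuts nearly everything.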